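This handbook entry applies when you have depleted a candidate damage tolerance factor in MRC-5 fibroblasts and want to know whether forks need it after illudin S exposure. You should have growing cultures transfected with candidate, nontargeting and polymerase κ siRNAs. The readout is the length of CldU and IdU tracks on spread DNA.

A rushed experiment can report that a necessary factor is dispensable. Illudin S needs cellular activation, and IdU added at washout records forks before much of the slowing has developed.

1. Pulse with 25 µM CldU for 30 minutes and wash. Doing this first secures an undamaged reference.
2. Apply 50 ng/ml illudin S or vehicle for one hour, so that every siRNA has its own control.
3. **Wash and leave all dishes for three hours without drug or label.** This lets the defect emerge. Never skip it to keep the colors joined.
4. Pulse with 250 µM IdU for 30 minutes, wash with cold PBS and collect. Equal pulses make the lengths comparable.
5. Measure each color separately and report median IdU divided by median CldU, because forks move, finish and start between pulses.
6. Confirm that vehicle ratios are near one and that treated polymerase κ knockdowns fall lower. Nontargeting cells may barely respond, so they cannot verify drug activity.

The interval is not a proven optimum. On first using a line, test zero, one and three hours, and select the earliest that clearly separates the control siRNAs.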